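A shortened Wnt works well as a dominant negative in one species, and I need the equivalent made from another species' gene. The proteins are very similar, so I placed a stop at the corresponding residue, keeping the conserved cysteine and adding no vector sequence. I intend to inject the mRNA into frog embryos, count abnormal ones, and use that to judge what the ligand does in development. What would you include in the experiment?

Your endpoint was tested in a different ortholog. Even a clean ending with the cysteine intact can yield a scarce, weak inhibitor. Stopping 12 residues sooner improves human WNT11 but impairs frog Wnt11b, so neither length nor the cysteine is a dependable guide. That knowledge rests on one pair of proteins, and yours needs its own comparison.

1. Clone the aligned version, one about 12 residues shorter, and any neighbors you can afford, all free of extra terminal residues.
2. Give siblings equal mRNA doses, with full-length ligand and the established inhibitor as references.
3. Blot for an epitope the compared proteins share. Divide each band by its loading control, then by the corresponding full-length value.
4. Use a readout that separates too little signaling from too much. For dorsally injected Wnt11, record left, right, bilateral and absent pitx2c separately. Inhibition raises the absent class, whereas excess activity mainly raises the bilateral class. Both disturb gastrulation, so counting abnormal embryos cannot distinguish them.

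Take forward the construct that accumulates well and inhibits most clearly, and try rescuing it with wild-type ligand.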